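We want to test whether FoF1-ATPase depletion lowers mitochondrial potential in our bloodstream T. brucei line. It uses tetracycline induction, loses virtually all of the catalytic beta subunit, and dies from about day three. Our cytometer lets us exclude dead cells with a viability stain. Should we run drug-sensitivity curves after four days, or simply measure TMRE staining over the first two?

Dying cells could mimic depolarisation, but your viability gate and early sampling deal with that. The design does resemble one that often fails, in which damage is sought through an output that a small remnant can sustain. In partial knockdowns, leftover ATPase keeps TMRE normal. Those call for carboxyatractyloside, which blocks the carrier supplying ATP and reveals defects far better than oligomycin.

Such masking needs enough surviving enzyme to meet demand, however, and your nearly complete, lethal depletion leaves no such reserve. Drug curves also need cells that keep growing.

Take the TMRE route. Compare induced and uninduced cultures at 24, 36 and 48 hours, with your usual uncoupler control. Expect the potential to collapse within about two days, before the cells die.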